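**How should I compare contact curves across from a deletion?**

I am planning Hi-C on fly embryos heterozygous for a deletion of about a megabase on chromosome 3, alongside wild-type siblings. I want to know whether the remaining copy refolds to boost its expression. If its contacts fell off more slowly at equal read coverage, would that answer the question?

It would not, because the deletion also removes that interval's pairing partner. The single male X in late embryos has a slope about 0.1 less negative than paired chromosomes, probably in part through lost pairing. That shift is not established for hemizygous autosomal intervals, so check yours as follows.

Thin the raw reads until coverage matches across the regions you will compare. Using 25 kb bins, balance every chromosome by itself with the first two diagonals removed. Take the median signal P per separation s, and fit log P = a + b log s between 50 and 375 kb.

Above all, fit active and inactive chromatin separately, because active chromatin has shallower decay even with a partner. Compare your interval with paired regions in the same embryos and with the identical interval in the siblings.

If both states stay within replicate variation, carry on as usual. If just the active bins shift, look into activity first. If both shift, keep pairing as a candidate and test it by disrupting pairing alone in two-copy embryos.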